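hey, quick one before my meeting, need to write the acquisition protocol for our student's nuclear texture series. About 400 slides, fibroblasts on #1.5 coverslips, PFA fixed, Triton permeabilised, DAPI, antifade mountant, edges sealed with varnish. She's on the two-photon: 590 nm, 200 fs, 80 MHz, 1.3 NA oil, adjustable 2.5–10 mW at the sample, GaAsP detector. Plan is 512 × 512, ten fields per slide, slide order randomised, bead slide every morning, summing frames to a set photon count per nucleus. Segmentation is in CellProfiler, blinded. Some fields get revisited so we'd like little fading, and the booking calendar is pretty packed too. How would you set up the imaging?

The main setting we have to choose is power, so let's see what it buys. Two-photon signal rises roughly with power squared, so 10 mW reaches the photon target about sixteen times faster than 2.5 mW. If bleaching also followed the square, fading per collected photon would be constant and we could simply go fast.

Does that hold for DAPI? Some dyes bleach with the cube of power or more steeply, which makes speed expensive, but the exponent differs between dyes and reasoning won't supply it. Here we have to rely on what has been found experimentally for this stain. Fixed, mounted DAPI under these pulses near 590 nm bleaches no more steeply than the square, and its signal grows only slightly less steeply than the square until saturation sets in around 7 mW. At a set photon count, faster fading and fewer frames roughly cancel. Going slowly should give the revisited nuclei little protection, while every extra ten seconds across 4,000 fields costs about eleven hours.

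I'd write the protocol at about 7 mW with fewer summed frames and leave the rest unchanged. This behaviour rests on limited evidence, so we should confirm it once in her mountant, comparing fresh fields at 2.5, 5 and 7 mW. We should see roughly equal signal loss per finished image, in a fraction of the time at the top setting.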